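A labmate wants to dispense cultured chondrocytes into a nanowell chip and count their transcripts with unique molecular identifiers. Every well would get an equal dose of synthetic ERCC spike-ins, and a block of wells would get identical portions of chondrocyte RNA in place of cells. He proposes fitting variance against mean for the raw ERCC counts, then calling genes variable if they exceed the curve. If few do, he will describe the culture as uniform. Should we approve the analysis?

**Review:** The design is good, but the analysis needs two changes.

First, he must account for each well's total count, because unequal totals inflate raw variance. In droplet controls made from an RNA solution, they explain most of the apparent extra noise.

Second, he needs to see whether ERCCs represent his genes. In some of those droplet controls, the sample's genes are nearly Poisson after adjustment, meaning variance equals the mean, while ERCCs show an excess that can be large. Laboratories get differing results, and nanowells need not behave like droplets. If his do, the curve would make a varied culture look uniform. His RNA-only wells let him find out.

1. Add up the chondrocyte counts, N_i, in each of the n RNA-only wells.
2. For every gene and ERCC, use its counts k_i to find M = Σk_i/ΣN_i and V = ΣN_i(k_i/N_i − M)²/(n − 1).
3. Display V/M against mean count, μ, and compare the two groups where their counts overlap. Poisson noise falls near 1.
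4. If both groups fall there, take V = M as the baseline and retain the ERCCs. If only ERCCs are raised, remove them and still take V = M. If genes are clearly raised, fit V/M = 1 + φμ to genes only, where φ describes the additional noise.
5. Repeat the calculation for wells containing cells, and order the genes by V/M.

The RNA-only wells skip cell lysis, so clearing their baseline doesn't prove that variation is biological. He should see which candidates also clear a higher one. A reasonable first attempt is 1 + 0.01μ, or the fitted gene curve if that is higher.

Approve the run, with these steps replacing the raw ERCC fit.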